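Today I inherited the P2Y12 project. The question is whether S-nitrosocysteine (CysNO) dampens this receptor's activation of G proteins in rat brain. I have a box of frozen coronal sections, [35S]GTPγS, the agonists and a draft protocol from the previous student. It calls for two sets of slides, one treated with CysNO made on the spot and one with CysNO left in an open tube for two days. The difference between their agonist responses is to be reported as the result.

What would that difference mean? It assumes that the open tube contains nothing active. Yet CysNO aged in light and air can nearly abolish receptor responses in sections. Fresh donor reduces P2Y12 signaling, so against an even more suppressed reference I could report no effect, or an increase. I would have the direction wrong.

The main change, then, is to use untreated sections as my reference and make the old solution a treatment of its own, alongside pH-matched vehicle. I will test P2Y12, muscarinic and adenosine A1 responses. Fresh donor should lower the first, raise the second and largely spare the third. If the old solution flattens all three, it is interfering nonspecifically and cannot be my control. A vanished absorbance peak would not reassure me, since that only shows loss of the donor.

For the fresh preparation, I will mix 100 µL each of 100 mM sodium nitrite, 150 mM HCl and 100 mM cysteine, wait ten minutes in darkness, and add 150 µL of 100 mM NaOH. After checking the concentration near 335 nm, I will immediately apply 0.5 mM for an hour during GDP loading, shielded from light, with 1 mM EDTA and no dithiothreitol.

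Each treatment needs agonist-free slides, because fresh donor can lift basal binding. I will report 100 × (treated agonist − treated basal) / (untreated agonist − untreated basal).

Specificity has to come from other tests. Adding 1 mM reduced glutathione during labeling should remove the fresh-donor effect. Fresh S-nitrosoglutathione should reproduce it, and I will run nitroprusside and 8-bromo-cGMP for comparison. A reversible change seen only with the S-nitrosothiols would support S-nitrosylation, though S-thiolation would remain open.

The warning about aging rests on a qualitative observation with one donor under one condition. My tube may behave differently, and if these slides show it to be inactive, I can keep it as a control.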